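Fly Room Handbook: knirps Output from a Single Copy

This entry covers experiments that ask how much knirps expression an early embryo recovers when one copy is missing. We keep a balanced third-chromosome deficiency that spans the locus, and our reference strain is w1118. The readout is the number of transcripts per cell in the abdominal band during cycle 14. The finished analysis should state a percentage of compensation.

1. Mate deficiency males to w1118 virgins, and collect w1118 controls, so that both groups have matching mothers.
2. Set up deficiency virgins with w1118 males simultaneously. Mothers missing many genes can lay eggs that boost zygotic expression, disguising partial compensation as total. Evidence is sparse, so test our stock.
3. For each cross, divide the one-copy average by the control average to get R. Percent compensation is 100 × (2R − 1), because an uncompensated copy yields half.
4. Quote the result from step 1, which avoids the maternal difference. Include the other if they disagree.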